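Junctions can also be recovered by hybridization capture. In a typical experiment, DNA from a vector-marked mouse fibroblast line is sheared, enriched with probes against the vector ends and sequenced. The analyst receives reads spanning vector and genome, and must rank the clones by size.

Captured reads from one site share a flank, so local divergence from the reference can make a 95% identity filter erase even the largest clone. Align with BWA-MEM without that filter, requiring confident mapping, 60 aligned bases and three exact genomic bases at the junction. Calculate each site's share of distinct molecular identifiers added before amplification, or cross-check with reads, because counts of shear positions can saturate in large clones. Evidence is limited to one line and another library design, so confirm that known clones with k copies give k sites near 1/k.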